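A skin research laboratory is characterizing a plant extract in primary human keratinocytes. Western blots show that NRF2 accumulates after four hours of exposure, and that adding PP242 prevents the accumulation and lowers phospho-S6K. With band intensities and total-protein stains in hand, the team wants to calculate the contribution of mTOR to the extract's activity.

Add Torin1 at matched mTOR inhibition before assigning any contribution. The reason follows from how the band forms.

NRF2 abundance reflects synthesis and degradation, and many activators slow degradation. Accumulation therefore needs continuing synthesis, but considerable translation persists when mTORC1 is inhibited. A short half-life does not make mTORC1 essential.

For each treatment, define induction as I = normalized NRF2 with extract − normalized NRF2 without. Define the loss as D = I(vehicle) − I(treatment). Roughly, D(PP242) = M + X, where M comes from inhibiting mTOR and X from other targets. One measurement cannot separate two unknowns, however often it is repeated.

Torin1 should share M but, being chemically distinct, is less likely to share X. Start at 250 nM and titrate both drugs to equal phospho-S6K and phospho-4E-BP1 suppression. Include rapamycin and starvation, hold oxygen constant, and estimate each D with its uncertainty. A loss with PP242 alone points to X. A loss with both drugs makes M plausible, pending genetic confirmation.

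The PP242-only pattern can occur in HEK293T cells, but evidence is sparse and laboratories disagree, so establish which pattern keratinocytes show.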